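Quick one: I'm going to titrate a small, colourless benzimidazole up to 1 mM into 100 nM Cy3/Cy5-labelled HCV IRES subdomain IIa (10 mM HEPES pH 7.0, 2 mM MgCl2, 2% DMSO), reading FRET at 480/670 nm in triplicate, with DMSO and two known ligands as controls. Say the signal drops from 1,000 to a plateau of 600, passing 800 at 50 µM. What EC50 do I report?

Let's imagine that our EC50 turned out wrong even though DMSO was flat and both known ligands behaved. Those controls show that the RNA folds and responds, so we would be looking for something the test compound itself does.

The first candidate is optical interference. Could the compound absorb or emit at our wavelengths? A small benzimidazole absorbs in the ultraviolet, and a colourless one has very little absorbance at 480 nm, at Cy3 emission near 570 nm, or at 670 nm. To lose 40% of the signal by filtering, we would need an effective absorbance of roughly 0.2, which should mean visible colour. Its own fluorescence would add signal, and either effect would keep growing with concentration. We see a fall that levels off, so neither fits.

We might also imagine direct dye quenching or RNA aggregation near 1 mM. Collisional quenching is far too weak at 50 µM for dyes with lifetimes around a nanosecond. Nonspecific association is possible at the top of the range, but we have 2 mM magnesium screening the RNA, and aggregation would more likely give a continuing or erratic decline. A stable plateau with substantial signal remaining is what we expect when a benzimidazole straightens the bent IIa motif and moves the dyes apart.

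Now we can do the arithmetic. The response spans 1,000 to 600, so its midpoint is 800. With only 100 nM RNA, ligand depletion at 50 µM is negligible. Our top concentration is twenty times that midpoint, giving about 95% saturation for a single site, enough to fit the lower plateau.

We report an EC50 of about 50 µM for the FRET decrease in this buffer, taking the final value and its interval from the fitted curve.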